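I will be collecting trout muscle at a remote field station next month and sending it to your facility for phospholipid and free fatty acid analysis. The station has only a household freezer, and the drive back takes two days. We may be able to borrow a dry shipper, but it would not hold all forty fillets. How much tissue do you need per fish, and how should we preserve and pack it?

About 1 g per fish is plenty, so borrow the dry shipper and bring small samples instead of fillets. An extraction typically takes only 50 to 100 mg. Lipases remain active in a household freezer, releasing free fatty acids from phospholipids and distorting both measurements.

Sample immediately after killing each fish. Cut white muscle from the same place below the dorsal fin, avoiding skin and dark muscle, and put two 0.5 g pieces into separate, prelabelled 2 mL cryovials without preservative. Clean the tools between fish, get the vials into the shipper within about five minutes, and record any delays. If eighty vials won't fit, use one per fish.

Charge the shipper with liquid nitrogen for at least 24 hours, and confirm that its hold time covers the entire trip with several days spare, as repeated opening and warm samples shorten it. Transport it upright, secured and ventilated, outside the passenger compartment. Tell us your arrival time so we can transfer everything to -80 °C.

If the shipper falls through, use dry ice in a vented cooler with the same transport precautions, allowing roughly 3 to 5 kg per day. The household freezer is the last resort: keep storage short and equal across groups, drive back with a portable freezer, and expect free fatty acids to read high.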